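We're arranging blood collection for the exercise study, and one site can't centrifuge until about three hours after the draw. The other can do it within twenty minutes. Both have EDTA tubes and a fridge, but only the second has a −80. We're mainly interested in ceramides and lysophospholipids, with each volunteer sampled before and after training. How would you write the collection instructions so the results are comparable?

I'd have both sites chill the blood immediately and centrifuge at three hours. Ceramides are fairly stable, but lysophospholipids keep forming in warm blood, so matching temperature and delay matters more than speed. The slower site will also need dry ice.

1. Collect at the same site and time of morning at both visits, after an overnight fast, 24 hours without alcohol and ten minutes seated. For a training programme, take both samples 48 to 72 hours after the last hard exercise. For a single session, fix the interval after finishing.
2. Fill the same type of EDTA tube completely and invert gently eight times.
3. Place it straight into ice water, then hold it in the fridge at 4 °C.
4. At three hours, give or take 15 minutes, spin at 2,000 g for 15 minutes at 4 °C. Prechill the buckets if the centrifuge isn't refrigerated.
5. Transfer the plasma, leaving 5 mm above the buffy coat, and repeat the spin to remove platelets.
6. Freeze 200 µL aliquots in polypropylene cryovials on dry ice within 30 minutes.
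7. Store at −80 °C. At the slower site, keep samples on replenished dry ice in a ventilated room and ship weekly.
8. Record draw, spin and freezing times, plus any haemolysis.

If dry ice is impractical, use a −20 °C freezer without automatic defrost for a few days at most, and match that at both sites. The fridge won't do for storage.

Before starting, compare chilled tubes from about five volunteers spun at twenty minutes and three hours. If your targets agree within assay precision, the faster site can spin promptly. LPA and S1P are especially sensitive to handling, so if they're primary outcomes, I'd sample at the faster site or buy the other a small centrifuge.

Run each volunteer's pair in the same batch, in random order, and include site in the analysis.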